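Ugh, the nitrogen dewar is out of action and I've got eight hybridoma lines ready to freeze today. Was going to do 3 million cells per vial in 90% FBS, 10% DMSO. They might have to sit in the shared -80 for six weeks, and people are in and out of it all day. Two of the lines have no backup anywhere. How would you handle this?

Freeze them today as planned. Your cell number and medium are fine, and hybridomas generally recover well after six weeks at -80. The main risk is repeated warming, so I'd give the two irreplaceable lines extra protection.

1. Harvest in log phase, ideally above 90% viability. Aim for five 1 mL vials per line, and more for those two.
2. Resuspend in cold freezing medium and move promptly to the -80 in a Mr. Frosty or CoolCell. A closed polystyrene box will do if you run short.
3. Tomorrow, transfer the vials on dry ice to an insulated, labeled box at the back of the least used compartment.
4. Split the two unique lines between freezers, ideally putting two vials each in a neighbor's nitrogen. Otherwise, use a second alarmed -80.
5. Keep both growing until a test vial, thawed after a few days, shows good recovery and antibody production. If it does poorly, freeze a fresh batch.
6. Once the dewar is holding temperature, move everything over on dry ice and test thaw one vial per line.

If the repair drags beyond about three months, borrow nitrogen space for the lot. Save today's spent supernatants too, as they make ideal positive controls for checking secretion after thawing.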